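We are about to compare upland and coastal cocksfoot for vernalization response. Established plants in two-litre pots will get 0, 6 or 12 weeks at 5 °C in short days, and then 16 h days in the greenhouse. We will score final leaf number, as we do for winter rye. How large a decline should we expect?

I can't give you a size, because you are moving a proxy beyond the plants in which it was established. In a new species, a proxy may barely shift while the trait behind it changes greatly.

Timothy is the warning here. Its leaf count often stays flat even when cold hastens heading or is required for it, possibly because growth goes into side tillers. Cocksfoot also tillers freely, so I suspect that you could underestimate its response, though that needs testing.

Don't read a small decline as a small need for cold. Validate the counts on these same plants by recording heading dates, non-heading plants, and vegetative, elongating and generative tillers for about 100 days. A usable count should fall as heading improves. If it doesn't, classify by heading and tiller type. State the photoperiod too, since in northern timothy very long days can replace cold.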